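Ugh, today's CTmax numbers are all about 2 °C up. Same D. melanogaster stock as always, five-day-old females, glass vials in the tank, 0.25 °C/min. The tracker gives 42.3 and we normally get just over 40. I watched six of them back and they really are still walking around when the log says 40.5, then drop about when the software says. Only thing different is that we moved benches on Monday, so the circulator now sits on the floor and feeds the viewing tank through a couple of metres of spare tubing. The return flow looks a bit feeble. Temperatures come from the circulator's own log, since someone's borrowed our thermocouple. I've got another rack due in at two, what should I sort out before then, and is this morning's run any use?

Your viewing tank is almost certainly cooler than the circulator. Long tubing loses heat and weak flow adds lag, so the log probably reads 42.3 when the flies are near 40. Your video check clears the tracker.

Before two:

1. Put the circulator back at tank height with short, insulated tubing. Clear kinks and trapped air, and check the water level and pump setting until the return is brisk.
2. Retrieve the thermocouple or borrow any decent thermometer, and check it against the circulator in its reservoir.
3. Put the probe in an empty, stoppered vial among the others, or a thermometer in the water beside them. Ramp from 35 to 42 °C at your usual rate, which takes 28 minutes.
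4. Leave it there for the real run and take CTmax from that reading. Having its display in the video frame saves synchronising logs.

If you can't measure the tank temperature, postpone the rack.

This morning's run is usable for comparisons within the rack, provided the tank was evenly mixed, but don't pool the absolute values or simply subtract 2 °C. To rescue them, repeat the full ramp with a probe in a vial before touching the plumbing, then convert each knockdown time using that curve and flag the values as corrected. If time is short, rerunning stock flies is easier.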